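Dear colleague,

Whenever we choose which part of a preparation to collect, we bet on where the target is. If it behaves differently from our picture of it, we end up studying a small, odd remainder.

Consider releasing epithelial cells from early rhesus placenta by repeated enzyme digestion. Stopping after three rounds seems a sensible way to avoid connective tissue. Yet later rounds can yield far more and purer cells, possibly because the enzyme must first clear surface material.

Or consider feeding cells a fluorescent form of the lipid sulfatide to follow its breakdown. The chemistry happens inside, so one naturally extracts the cells. But the products largely escape into the medium, and ignoring that liquid makes turnover look slow. Both bets are reasonable, and both miss most of the prize.

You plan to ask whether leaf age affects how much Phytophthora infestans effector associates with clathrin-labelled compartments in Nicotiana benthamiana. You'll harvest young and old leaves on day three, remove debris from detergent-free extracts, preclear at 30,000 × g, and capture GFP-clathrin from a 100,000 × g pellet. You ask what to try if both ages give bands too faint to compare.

Your bet is on particle size, and anything larger than expected will leave before the measurement. The preclearing pellet is your uncollected digest, or your neglected medium. Because plant vesicles uncoat gradually, it probably holds loaded endosomes still wearing clathrin. Both ages would read low, and a difference could vanish.

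Turn first to that 30,000 × g pellet. In your system, effectors co-purify mainly from it and only weakly from the faster one, even when crude blots show bait and effector in both. Resuspend it without detergent and put it on anti-GFP beads. We don't know whether age changes the distribution, so capture both pellets separately at each age once, comparing total effector and effector per captured bait from equal tissue.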